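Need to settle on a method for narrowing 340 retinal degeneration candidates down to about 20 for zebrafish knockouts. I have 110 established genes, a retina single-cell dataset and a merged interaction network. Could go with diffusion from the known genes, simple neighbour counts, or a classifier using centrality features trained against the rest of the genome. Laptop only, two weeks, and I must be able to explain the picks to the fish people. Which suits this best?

Use diffusion from the known genes, with the retina data as a filter and neighbour counts as a baseline. It runs in seconds to minutes, reaches candidates with no direct link to a known gene, and can be explained as closeness to established disease genes. A centrality classifier would mostly learn which genes are well studied, and its picks would be hard to justify.

1. Map everything to one identifier type and remove duplicate edges. Drop text-mining edges if you can, since they make validation look better than it is.

2. Run a random walk with restart from the 110 genes, with a restart probability of 0.5. In igraph, this is personalised PageRank with damping 0.5.

3. Correct for hubs by comparing each candidate's score with its scores from 1,000 degree-matched random seed sets, and rank on that comparison.

4. Run five-fold cross-validation, hiding known genes among your candidates and counting how many reach the top 20. Compare with neighbour counts and degree alone. If neighbour counts do as well, use them, as they are easier to explain. If neither beats degree, rank on expression and human genetic evidence instead.

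5. Keep candidates expressed in photoreceptors, retinal pigment epithelium or another relevant cell type, starting at detection in about 10% of cells. Check that your dataset captured pigment epithelium, which is often missing, and don't demand retinal specificity, as many disease genes are broadly expressed.

6. Take the top 40 or so to ZFIN and check orthologues, duplicates and existing mutants. Favour single orthologues, since duplicated genes may need double knockouts, and flag likely early lethals.

Choose about 16 from the ranking, with no more than three or four per complex, and reserve four places for genetically strong candidates that the network covers poorly. Give the fish people one line per gene showing its nearest known genes, cell type and orthologue. Ask them early what age they can screen, because larval assays are dominated by cone function and can miss rod or late-onset degeneration, and include a known gene as a positive control.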